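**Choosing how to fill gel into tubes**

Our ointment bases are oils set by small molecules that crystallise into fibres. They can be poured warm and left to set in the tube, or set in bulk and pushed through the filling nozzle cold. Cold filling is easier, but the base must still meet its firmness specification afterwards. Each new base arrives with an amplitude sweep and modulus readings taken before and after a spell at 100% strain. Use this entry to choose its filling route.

1. **Require recovery data up to 700% before approving cold filling.** Nozzles impose strains far above 100%. A base can flow at 100%, with G″ above G′, and heal well, yet barely recover from harsher treatment.
2. **Record a stable G′₀ at 1 Hz and a linear strain.** The probe must not cause damage.
3. **Step from 100% to 700% in hundreds, breaking for 3 minutes and probing for 30.** This locates where healing fails.
4. **Calculate 100 × recovered G′ / G′₀.** The original baseline exposes accumulated damage.
5. **Cycle fresh portions three times at 100%, 700% and the half-recovery strain.** Fresh portions remove earlier history. Break for 10 minutes and probe for 50, extending all recoveries if G′ is still rising.
6. **Inspect the edge and repeat failures on roughened plates.** Slip and ejection distort readings.
7. **Fill warm if the severe result misses specification.** Otherwise, check one cold-filled tube before approval, because 700% is a lightly supported starting point and the nozzle may be harsher.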